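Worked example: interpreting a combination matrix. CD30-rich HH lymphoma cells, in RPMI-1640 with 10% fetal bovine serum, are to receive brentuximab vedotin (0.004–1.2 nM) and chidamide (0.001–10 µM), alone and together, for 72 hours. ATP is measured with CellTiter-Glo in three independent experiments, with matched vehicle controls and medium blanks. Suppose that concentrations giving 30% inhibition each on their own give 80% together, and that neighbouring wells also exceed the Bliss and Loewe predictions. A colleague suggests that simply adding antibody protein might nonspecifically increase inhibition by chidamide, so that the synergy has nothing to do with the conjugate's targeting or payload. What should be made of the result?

Each drug alone leaves 70% of the control signal, so independent action would leave 0.7 × 0.7 = 49%, or 51% inhibition. The observed 80% exceeds this by 29 percentage points. Neighbouring wells argue against a stray measurement, and exceeding Loewe shows that the combination does more than adding equivalent doses would.

Could the extra protein be responsible? At about 150 kDa, even 1.2 nM conjugate is only about 0.18 µg/mL. Medium with 10% serum already contains roughly 4 mg/mL of protein, some twenty thousand times more, in every well. So small an addition cannot appreciably change the free chidamide concentration or the cells' general environment. By contrast, these concentrations are ample for a CD30-binding conjugate to deliver its potent microtubule poison, MMAE, into CD30-rich cells. The colleague's explanation can be set aside.

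The result should be read as genuine synergy between brentuximab vedotin and chidamide in reducing HH cell viability, measured by ATP at 72 hours, over this region of the matrix.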